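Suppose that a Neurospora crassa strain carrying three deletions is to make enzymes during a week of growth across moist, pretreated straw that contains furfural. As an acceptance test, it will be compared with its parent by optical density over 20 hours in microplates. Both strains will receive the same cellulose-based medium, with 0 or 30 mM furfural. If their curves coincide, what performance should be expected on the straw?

Carbon source does alter furfural tolerance, but it is a lesser worry here, since both strains receive a medium that is cellulose-based, like the straw. The weak point is that a brief trial is standing in for a long process of a different physical kind. Such a substitute is reliable only if whatever limits the real process also limits the trial.

Here the trial is a day's submerged growth from conidia, whereas production requires days of hyphal advance over a surface. Neurospora deletions can leave the first apparently intact while markedly impairing growth on furfural agar. Early absorbance may say more about germination than about extension, although the cause remains unknown. Matching curves therefore leave performance on straw undecided, and any error would be an optimistic one: a sensitive strain would be accepted.

The acceptance test needs both formats and a strong dose. Grow strain and parent in wells and on agar at 0, 30 and 60 mM, with three independent replicates. Tabulate germination at four and six hours, lag, and extension rate separately, measuring colonies for several days. Divide the strain's treated-to-untreated extension ratio by the parent's. A value reproducibly below one signals sensitivity even when the liquid curves coincide, and should be followed up on the straw itself.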